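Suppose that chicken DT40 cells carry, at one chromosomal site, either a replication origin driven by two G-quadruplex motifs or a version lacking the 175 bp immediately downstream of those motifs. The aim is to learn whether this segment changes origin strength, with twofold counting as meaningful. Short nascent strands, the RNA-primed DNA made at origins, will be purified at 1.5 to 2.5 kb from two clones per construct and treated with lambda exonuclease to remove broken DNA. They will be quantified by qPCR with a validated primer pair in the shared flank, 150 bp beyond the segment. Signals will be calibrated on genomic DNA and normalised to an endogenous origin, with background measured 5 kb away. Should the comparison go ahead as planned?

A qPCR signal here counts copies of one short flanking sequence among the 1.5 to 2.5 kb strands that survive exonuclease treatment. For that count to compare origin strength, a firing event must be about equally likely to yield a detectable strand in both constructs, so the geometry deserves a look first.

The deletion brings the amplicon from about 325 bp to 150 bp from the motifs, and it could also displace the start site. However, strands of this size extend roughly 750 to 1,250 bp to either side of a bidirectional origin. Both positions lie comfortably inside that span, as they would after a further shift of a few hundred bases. That picture predicts a flat signal near the origin, and our whole comparison depends on it. With one reading per construct, taken at different distances, could we ever notice that it was wrong? We could not, because strength and position change together in every clone.

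Nothing in the strand lengths would tell us so, but it has been found experimentally that the signal can peak quite sharply. A site a couple of hundred bases nearer the motifs may read about twice as high. That figure is too weakly supported to serve as a correction factor, yet such a bias could invent a meaningful gain or conceal a real halving. Amplifying two positions from the same preparation would expose it.

I would therefore revise the plan and measure at matched distances, moving the deletion's amplicon 175 bp outward so that both sit about 325 bp from the motifs. Each pair needs its own genomic calibration, and a second matched position would check whether initiation has shifted. I am confident this is fairer, though unsure how large our bias would have been.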